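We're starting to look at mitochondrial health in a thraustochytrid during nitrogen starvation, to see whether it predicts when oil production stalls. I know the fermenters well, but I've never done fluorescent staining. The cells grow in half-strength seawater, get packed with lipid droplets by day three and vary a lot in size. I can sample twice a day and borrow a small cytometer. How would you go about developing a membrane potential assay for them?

I'd use TMRM on the cytometer, with a depolarized control at every time point. Avoid JC-1, whose aggregation is hard to interpret in oily cells. TMRM needs a 488 or 561 nm laser and a detector near 585 nm.

Develop the assay on both growing and day-three cells, because staining may change as they fatten:

- Dilute to about a million cells per mL in filtered spent medium from the same sample, which preserves salinity without feeding them nitrogen.
- Try 20, 50 and 100 nM TMRM in the dark at culture temperature, reading at 15, 30 and 60 minutes. Choose the lowest concentration giving a clear, stable signal, and read without washing.
- Titrate the uncoupler FCCP from 1 to 20 µM, keeping DMSO matched and below 0.5%. Use the lowest dose giving the full drop, as oily cells may need more.
- Include unstained cells for pigment fluorescence and a dead-cell stain such as SYTOX Green, checked on heat-killed cells. Single-stained tubes let you correct spillover.
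- Check under a fluorescence microscope that TMRM marks mitochondria rather than droplets.

For each sample, collect about 10,000 live single cells and report median TMRM with and without FCCP. Track the difference within similar forward-scatter gates, since bigger cells hold more dye. Lipid also alters scatter, so check sizes by microscopy, and run beads daily to catch instrument drift.

Stain promptly at a fixed interval after sampling, because dense broth goes anoxic within minutes. Mix just before reading and avoid spinning, as the fattest cells can float and be lost. Rinse the salt out of the cytometer afterward.

If FCCP doesn't lower the signal, try rhodamine 123, or fall back on oxygen uptake from your off-gas data, which is worth logging anyway. Then follow at least three runs alongside lipid content and residual carbon and nitrogen, to see whether potential falls before oil production stalls.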